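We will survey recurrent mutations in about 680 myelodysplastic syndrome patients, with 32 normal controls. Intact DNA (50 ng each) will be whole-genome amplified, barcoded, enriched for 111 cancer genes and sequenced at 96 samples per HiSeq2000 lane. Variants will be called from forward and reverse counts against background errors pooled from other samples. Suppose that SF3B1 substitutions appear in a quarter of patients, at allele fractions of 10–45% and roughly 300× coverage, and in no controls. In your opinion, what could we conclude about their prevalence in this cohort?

Whole-genome amplification could introduce copying errors or favour one allele. However, 50 ng of intact DNA contains roughly 15,000 copies of each locus, so even a first-round error starts below 0.01%, over a thousandfold beneath the observed fractions. So many templates also make random allele dropout negligible. Systematic errors should cancel because patients, controls and the background pool undergo the same processing, and such errors would hardly reach 10–45% in some patients while sparing every control. Modest allelic bias could shift fractions, but would rarely erase a call supported by about 30–135 reads.

The background pool does differ from a pure error reference in that it may contain true carriers of the same hotspot substitution. This could inflate the estimated error to a few percent and hide weak clones, so evident carriers should be excluded from it. It cannot create the observed calls, and most SF3B1 mutations occupy large, early clones that remain detectable.

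The reasonable conclusion is that about 25% of this cohort, roughly 170 patients, carry SF3B1 substitutions, making it a frequently mutated gene here. Very small clones could add slightly to that figure, but amplification is unlikely to have materially distorted it.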